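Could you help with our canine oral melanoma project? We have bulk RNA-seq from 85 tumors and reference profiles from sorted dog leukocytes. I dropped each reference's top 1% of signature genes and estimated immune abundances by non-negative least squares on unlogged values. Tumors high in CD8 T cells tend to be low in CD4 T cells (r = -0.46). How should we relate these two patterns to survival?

Hold off on survival. Genes that are extreme in tumors escape reference trimming, dominate squared error, and can push shared T cell signal toward one subset.

Find each melanoma's most expressed remaining signature gene. Delete that whole set from every tumor and the references, then refit. Repeat until the CD4–CD8 correlation exceeds -0.3, and use those estimates.

Report the deleted genes and both correlations. Your stopping rule chose the final value, so check accuracy by subset staining. Combine the subsets only if the anticorrelation persists or their distinguishing markers run out.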